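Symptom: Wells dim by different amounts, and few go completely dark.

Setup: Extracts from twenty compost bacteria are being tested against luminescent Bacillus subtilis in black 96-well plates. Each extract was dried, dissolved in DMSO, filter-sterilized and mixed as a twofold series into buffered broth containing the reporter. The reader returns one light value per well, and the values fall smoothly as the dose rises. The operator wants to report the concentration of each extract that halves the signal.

Diagnosis: This is an ordinary dose response, and you can analyze it as usual.

Partial light is misleading when live isolates are grown on agar in the wells. If the reporter is added in an agar overlay, a poorly diffusing antibiotic can leave a glowing rim of survivors that hides a producer in the whole-well total. Live colonies can also dim the reporter just by competing with it. Such screens need the reporter in broth, a reading at 24 to 48 hours, and hits called only at instrument background.

Here, sterile extracts are already mixed through liquid. There is no gel to cross and no colony to compete with, so requiring darkness would discard useful information.

Action:

1. Check that each plate has reporter-free blanks, a known antibiotic and untreated reporter wells with the same DMSO concentration as the samples.
2. Use the same reading time for all extracts, chosen while the untreated wells are bright and within the detector's range.
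3. Calculate Z′ = 1 − 3(untreated SD + blank SD)/(untreated mean − blank mean), where SD is the standard deviation. Aim for more than 0.5.
4. For each well, calculate percent light remaining = 100 × (sample − blank mean)/(untreated mean − blank mean).
5. Plot this against log concentration, fit a four-parameter logistic curve, and find where it crosses 50%. If the data never reach 50%, report the value as above the highest dose tested.
6. Repeat with three independent reporter cultures and report the spread, noting any doses at which the extract precipitated.

Describe the result as the concentration that halves luminescence. Loss of light does not prove death, so plate for viable counts if you also need to know whether an extract kills.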